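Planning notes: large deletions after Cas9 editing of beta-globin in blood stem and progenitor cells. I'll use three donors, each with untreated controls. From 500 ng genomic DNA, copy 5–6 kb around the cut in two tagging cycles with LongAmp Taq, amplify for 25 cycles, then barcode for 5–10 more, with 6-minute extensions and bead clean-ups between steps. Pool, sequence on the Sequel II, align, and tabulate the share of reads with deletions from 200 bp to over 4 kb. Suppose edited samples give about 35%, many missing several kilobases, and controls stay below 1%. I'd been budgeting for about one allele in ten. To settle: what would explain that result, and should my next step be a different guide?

The readout counts molecules that survive amplification, clean-up and sequencer loading, rather than alleles in the cells. A molecule missing several kilobases may be less than half the normal length, so it is copied to completion more reliably and tends to load more readily. Six-minute extensions reduce this advantage without eliminating it.

How much bias is needed? Moving from 10% to 35% changes the odds from 0.11 to 0.54, about fivefold. Over 30–35 cycles, that requires only about 5% more amplification per cycle, before any loading preference. This is entirely plausible. In the opposite direction, deletions removing a primer site are invisible.

If editing produced no large deletions, edited samples should resemble controls. Controls below 1% therefore argue that the deletions are real, especially if they span the cut. However, controls contain almost no short templates to enrich, so they cannot validate the percentage, and all three donors share the same bias.

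The likeliest explanation is genuine Cas9 deletions overrepresented in the reads. One allele in ten remains compatible with the result, although a higher true frequency is possible, so changing guide is premature. If the tagging primers carry unique molecular identifiers, collapse reads by identifier and count starting molecules, checking that full-length families are adequately sampled. Otherwise, add identifiers and repeat. Calibrate with a known mixture of short and full-length templates, and check copy loss near the cut by droplet digital PCR on genomic DNA. Compare other guides if the corrected frequency remains unacceptable.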